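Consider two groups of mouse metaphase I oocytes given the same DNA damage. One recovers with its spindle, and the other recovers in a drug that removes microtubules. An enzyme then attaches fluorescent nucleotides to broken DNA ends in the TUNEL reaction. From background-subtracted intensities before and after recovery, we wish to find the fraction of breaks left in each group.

Write the signal as S = aN, where N counts breaks and a is labelling efficiency. Then S(after)/S(before) = [a(after)/a(before)] × [N(after)/N(before)]. Intensity tracks repair only if a stays constant.

Recovery from damage without microtubules disorganises bivalents, probably reducing a, so S can undershoot repairing controls while N stays high. Drug-only and immediate post-damage controls never test a in that state.

Therefore, score bivalent shape after recovery, treat a drop accompanied by disorganisation as probable under-detection, and estimate the remaining damage independently by comet assay, which needs no enzyme access.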